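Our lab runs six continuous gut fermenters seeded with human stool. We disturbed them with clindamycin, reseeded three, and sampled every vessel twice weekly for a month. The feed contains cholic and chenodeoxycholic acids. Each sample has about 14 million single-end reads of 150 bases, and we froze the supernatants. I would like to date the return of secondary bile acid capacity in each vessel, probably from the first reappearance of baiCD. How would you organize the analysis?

Date the recovery by baiE. An antibiotic-treated vessel, like a shortened bowel, may lose its true producers while retaining bacteria with similar enzymes. That is the likely reason baiCD can be detected without secondary bile acids, and it could make recovery look much too early. Confirming it with baiA, baiB, baiF and baiH will not help, since they share the weakness.

1. Make the reference set broad enough to recognize whichever producer returns. Cover the eight Bai proteins using C. scindens, Dorea sp. AM58-8, Eubacterium sp. c-25 and the Oscillospiraceae CAG:103 and UBA11811, and supply non-pathway homologs as decoys. With Clostridium scindens alone, a recovered vessel could look empty. Relaxing the match instead risks counting distant baiE relatives that belong to no complete operon.
2. Start with translated matches of at least 80% identity over 30 residues. Count a gene once two independent reads support it.
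3. Plot every gene against time for each vessel. Disregard, for dating purposes, genes that persist while the rest of the operon vanishes.
4. Mark a time point positive when baiE appears with baiG or baiI, and verify the remaining five. Mark it negative when none of those three appears.
5. Label other patterns uncertain and look at their alignments. Where you need a date, go by baiE, as a returning producer may have no recognizable baiG or baiI.
6. Work out sensitivity by multiplying reads by carrier abundance and by gene length over genome length. At 0.1% abundance, 500 bp and 3.5 Mb, you expect only two reads, so detection may lag behind regrowth.
7. Assay supernatants on both sides of each transition for deoxycholic and lithocholic acids. Support for these markers is thin and comes from patient stool, so use the chemistry to adjust your thresholds.

Report detectable recovery as the interval between the last negative and first positive samples.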